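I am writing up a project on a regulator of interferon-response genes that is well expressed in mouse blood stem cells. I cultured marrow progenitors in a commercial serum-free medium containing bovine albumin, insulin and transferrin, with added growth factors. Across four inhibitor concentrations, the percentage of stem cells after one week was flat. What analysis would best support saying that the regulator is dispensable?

The albumin in your ingredient list matters more than the choice of statistics. In such media, progenitors mature rapidly and release inflammatory cytokines, potentially supplying the signal your inhibitor removes. All four concentrations shared that background, so a flat curve cannot establish dispensability.

Repeat the treatment where inflammation is low, using F-12 with 0.1% polyvinyl alcohol (PVA), insulin-transferrin-selenium-ethanolamine, SCF at 10 ng/ml and TPO at 100 ng/ml. Titrate there first. Then give every donor four arms, covering vehicle and the lowest effective dose in each medium. Add a control known to impair growth in both.

Record absolute Lin−Sca-1+cKit+CD150+CD48− numbers, because percentages can hold steady or rise while cells are lost. With R defined as treated count over vehicle count, test log(R in PVA) − log(R in albumin medium) against zero across donors. A negative value means stronger inhibition in PVA.

Check lineage markers and secreted CCL5, IL-1β and IFN-β, and confirm any loss with another inhibitor. A difference alone will not prove compensation, so measure free drug to assess albumin binding.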